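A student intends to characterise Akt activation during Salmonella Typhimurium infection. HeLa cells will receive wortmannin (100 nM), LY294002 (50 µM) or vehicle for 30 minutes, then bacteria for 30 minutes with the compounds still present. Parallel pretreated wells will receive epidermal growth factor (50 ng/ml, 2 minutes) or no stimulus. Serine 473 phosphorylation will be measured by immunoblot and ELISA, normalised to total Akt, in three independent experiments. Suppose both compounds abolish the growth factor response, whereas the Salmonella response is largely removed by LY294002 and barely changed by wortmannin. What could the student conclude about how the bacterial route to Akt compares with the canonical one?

Growth factor activates Akt through class I PI 3-kinase, and the loss of that response shows that both compounds worked. Wortmannin is unstable in medium, so could its effect have faded during the extra half hour of infection? It binds the kinase covalently, and recovery requires new enzyme, which takes hours. Enzyme fully inhibited when the bacteria arrive will therefore still be largely inactive 30 minutes later, far from the recovery needed for a nearly intact response.

The difference in sensitivity is thus real. If Salmonella relied on the same kinase activity as the growth factor, wortmannin would have blocked it too. LY294002 at 50 µM inhibits several other kinases, so its effect points to an additional target without identifying it.

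The student can conclude that Salmonella induces Akt Ser473 phosphorylation by a route pharmacologically distinct from the canonical one. It is largely independent of wortmannin-sensitive class I PI 3-kinase activity and requires an LY294002-sensitive step that remains to be identified.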